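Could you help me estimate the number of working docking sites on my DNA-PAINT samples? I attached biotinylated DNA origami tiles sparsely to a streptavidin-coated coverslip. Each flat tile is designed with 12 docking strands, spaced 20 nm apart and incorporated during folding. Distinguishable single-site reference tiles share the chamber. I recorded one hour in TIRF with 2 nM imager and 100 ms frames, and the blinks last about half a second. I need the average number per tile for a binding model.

Most people would start with qPAINT dark-time analysis and compare the answer with the design, and that is right for your sample.

Nominal numbers can mislead by about a thousandfold on streptavidin beads that are saturated with linker and then hybridized with docking strands. Those call for whole-bead imaging, event counting and inversion of a simulation. Your docking strands were folded into flat tiles at well-spaced positions, and the streptavidin only anchors the tiles. They also lie entirely within the TIRF field.

1. Localize the blinks and correct for drift. Pick isolated tiles, discard aggregates, and separate the reference tiles from the test tiles.
2. Link consecutive localizations into binding events. Bridge single-frame gaps so that a brief flicker is not treated as a new arrival.
3. Extract the dark intervals between events. For each test tile, fit their cumulative distribution to 1 − exp(−t/τ) to obtain the mean dark time τ.
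4. Pool the reference tiles to estimate the single-site arrival rate, k_on × c. Each will blink only a handful of times, so divide their total events by their total dark time, including the intervals at the ends of the movie.
5. Calculate N = 1/(k_on × c × τ) for each test tile. With an on-rate near 10⁶ M⁻¹ s⁻¹, a complete tile should have a dark time of about 40 seconds. Half-second blinks will therefore rarely coincide, as the analysis requires.
6. Inspect empty areas for background events, and compare the two halves of the movie for signs of site loss.
7. Plot the distribution, and report its mean and uncertainty. Expect a mean somewhat below 12, because staple incorporation is incomplete. You can also count the resolved spots on well-imaged tiles as a cross-check.

Use that mean in your model, together with the on-rate from your reference tiles.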